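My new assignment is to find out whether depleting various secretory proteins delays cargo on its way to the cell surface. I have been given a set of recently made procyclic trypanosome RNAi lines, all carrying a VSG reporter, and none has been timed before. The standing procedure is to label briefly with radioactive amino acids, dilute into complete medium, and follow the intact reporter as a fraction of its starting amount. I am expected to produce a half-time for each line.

I should have cycloheximide waiting in the chase medium unless a pilot shows that dilution is enough. In some such lines, label keeps entering protein for up to half an hour, offsetting early losses and inflating the half-time. This rests on few lines, so I will check mine, induced and uninduced, with and without drug over the first 30 minutes. If intact plus released reporter rises without it, controls and knockdowns alike get the lowest dose that stops incorporation. If that total holds steady, I will skip the drug, which could itself affect transport.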